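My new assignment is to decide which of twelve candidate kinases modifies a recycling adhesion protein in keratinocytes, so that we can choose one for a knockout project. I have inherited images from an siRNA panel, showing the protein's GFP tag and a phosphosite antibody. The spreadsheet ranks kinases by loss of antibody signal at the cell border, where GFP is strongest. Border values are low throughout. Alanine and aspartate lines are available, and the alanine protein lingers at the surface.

Before ranking anything, I must find where phosphorylated wild type is detectable. I will stain with and without a treatment that traps GFP internally, measuring intensity and tag colocalization separately at the border and inside. The lingering alanine protein hints that phosphorylation accompanies departure. If so, the border may have almost no signal to lose, and the spreadsheet ranks noise.

Alanine cells and a knockout lacking epitope-sharing relatives will get the same treatment. I will also blot wild-type, phosphatase-treated, alanine and aspartate proteins. If the antibody is phosphospecific yet binds aspartate, that line can test detection at the border, because its epitope survives phosphatases. It says nothing about kinase activity.

If only trapped wild type gains tag-associated signal relative to the negatives, I will repeat the panel under trapping and rank by internal antibody signal relative to internal GFP, with cutoffs from independent control runs. The treatment might itself induce phosphorylation, so the leading candidate needs a separate biochemical check before we commit to it.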